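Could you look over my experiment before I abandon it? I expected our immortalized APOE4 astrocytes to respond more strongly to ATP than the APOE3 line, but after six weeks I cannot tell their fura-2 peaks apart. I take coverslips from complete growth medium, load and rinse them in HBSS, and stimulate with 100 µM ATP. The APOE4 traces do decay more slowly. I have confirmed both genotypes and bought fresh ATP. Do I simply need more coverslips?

Change the bath first. Within 2-5 minutes without serum, APOE3 peaks can climb to APOE4 levels, erasing a gap of roughly 2.5-fold. Slower APOE4 decay survives in saline, which fits your traces. More HBSS recordings would only repeat the problem.

Next week, use phenol-red-free DMEM at pH 7.4 with 10% fetal bovine serum from a single lot for everything after loading. Wash three times, allow 25 minutes for de-esterification, and record at 37°C. Make up your ATP in that medium too.

Give each genotype two extra arms: five minutes in saline, and the same withdrawal followed by five minutes back in serum. APOE3 peaks should rise and then fall, while APOE4 peaks hold steady.

Measure the rise above rest in background-corrected F340/F380 over at least three passages, and test the genotype-by-medium interaction. The evidence comes from just one pair of lines, so those extra arms are your check that it applies to yours. Repeat with a second serum lot, and rule out dye saturation before accepting equal peaks.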